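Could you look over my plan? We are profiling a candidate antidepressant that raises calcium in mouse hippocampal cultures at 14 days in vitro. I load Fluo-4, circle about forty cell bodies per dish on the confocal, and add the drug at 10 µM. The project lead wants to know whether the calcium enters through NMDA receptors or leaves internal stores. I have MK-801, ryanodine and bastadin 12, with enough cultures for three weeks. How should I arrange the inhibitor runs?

The most valuable change is to measure beyond those circles. A cell body's response can ignore MK-801 and vanish under ryanodine receptor blockade while the drug drives substantial NMDA receptor influx. Somata are rich in stores, and the receptors concentrate on dendrites, so both inhibitors can point to the same incomplete answer.

1. Run vehicle and several doses, such as 3, 10 and 30 µM, because somatic MK-801 sensitivity may emerge only at higher ones. Give each with no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, and both treatments. Ryanodine alone sometimes fails. Verify that your MK-801 stops a glutamate response.

2. Focus where processes are visible. Using baseline images and fixed rules, outline somata, neurites and all cellular area. Keep the neurite trace separate, since bright somata dominate averages, and check that NMDA produces a signal in every mask.

3. Subtract background and calculate (F − F₀)/F₀, using each mask's baseline as F₀. Read it near one and five minutes, as inhibition may be clearer late.

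4. Give sister cultures the same treatments, adding ⁴⁵Ca with the drug for ten minutes. Wash in ice-cold calcium-free buffer with 2 mM EGTA, lyse and count.

5. For each assay, calculate fractional block = 1 − (drug with blocker − blocker alone)/(drug − vehicle). The blockers can shift basal uptake considerably, so their own controls are essential. Do not merge counts and fluorescence into source percentages.

If MK-801 prevents the added uptake, NMDA receptors are involved, perhaps indirectly, whatever the somata show. If that uptake persists with stores blocked, it probably does not require release.

Keep step 4 even if the neurites look negative. The evidence for this mismatch is narrow, and the dendritic location is an inference that your images will test.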